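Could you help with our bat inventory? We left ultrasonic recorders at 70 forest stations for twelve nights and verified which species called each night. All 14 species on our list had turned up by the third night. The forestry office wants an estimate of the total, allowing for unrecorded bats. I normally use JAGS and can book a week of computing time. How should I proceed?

The standard plan is to fit a data-augmented occupancy model and extend it until every R-hat looks good, but your week could pass without that happening. With a Beta(0.001, 1) inclusion prior in JAGS, the worst R-hat for richness, from above 1.5 to infinity, comes from inventories that missed almost nothing. The indicators that count unrecorded species in or out barely move.

Start with a short fit, treating nights as visits. Draw occupancy ψ and nightly detection p from the fitted community distributions, and average [1 − ψ(1 − (1 − p)^12)]^70. This estimates the fraction of species missed.

If that is tiny, as I expect, start separate chains with none, half and all of the unrecorded candidates included. Identical starts could leave every chain at 14, looking falsely precise. Plot richness chain by chain, and assess the community hyperparameters separately, since they usually converge. Give the office your estimate with a note on any lasting sticking.

Don't discard nights to improve R-hat. Sparse records tend to mix better, but their totals are imprecise and often too high.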